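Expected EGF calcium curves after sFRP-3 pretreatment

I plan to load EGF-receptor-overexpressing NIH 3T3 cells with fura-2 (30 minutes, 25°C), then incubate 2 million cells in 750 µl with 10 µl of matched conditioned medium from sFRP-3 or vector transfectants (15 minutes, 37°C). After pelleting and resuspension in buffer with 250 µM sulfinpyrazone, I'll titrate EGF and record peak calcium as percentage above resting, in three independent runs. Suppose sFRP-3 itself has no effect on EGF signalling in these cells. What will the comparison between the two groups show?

A difference between the groups would require something that the two media do unequally and that survives pelleting. Crude conditioned medium carries secreted factors and possibly serum, which could raise resting calcium, deplete stores or desensitise receptors. Because peaks are expressed relative to rest, a raised baseline could resemble inhibition. However, 10 µl in 750 µl is roughly a 75-fold dilution, the media are matched, and most of the medium is removed before recording. Phenol red and other optical contaminants are removed with it. The transfectants would have to differ greatly in some potent, persistent activity to separate the curves, and nothing here suggests that they do.

The handling also affects the dye. Sulfinpyrazone is specified only in the final buffer, so some fura-2 may be exported or sequestered during the 15 minutes at 37°C. Pelleting discards the exported dye, the ratio measurement largely compensates for lower loading, and sulfinpyrazone limits further leakage. Any remaining loss of signal should affect both groups equally, as should any effect of sulfinpyrazone itself or of ATP released during resuspension. These could alter absolute peak heights, but are unlikely to abolish the response in cells overexpressing the receptor.

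The comparison should therefore show essentially overlapping dose-response curves. Peak calcium will rise with EGF concentration towards a plateau, with similar resting levels, half-maximal concentrations and maximal responses in the sFRP-3 and vector groups, differing only by run-to-run scatter.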